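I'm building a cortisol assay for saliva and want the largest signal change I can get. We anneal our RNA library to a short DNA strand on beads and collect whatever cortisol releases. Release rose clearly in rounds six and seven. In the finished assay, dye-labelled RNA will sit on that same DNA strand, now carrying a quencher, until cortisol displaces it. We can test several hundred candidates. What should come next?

Most people would stop selecting and test individual sequences from these pools, and that is right here. Capture selection loses aptamers that fold up their own docking sequence. When you want the strongest regulator inside cells, that loss justifies a parallel selection on a ligand column. Your assay, however, requires pairing with the very strand used for capture, so an RNA that cannot dock would be useless anyway. Take candidates from rounds five and seven, rank them by fluorescence gain with cortisol, and check dose response and specificity against related steroids.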